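A spectroscopist naturally assumes that when an amide's free N–H infrared band fades, hydrogen bonds have formed. Yet when light partly oxidises triarylamine amides, a few radicals also drain that band, probably by associating with many neutral molecules. Bonding comes out too high. In general, a disappearance sets only a ceiling on any one of its causes.

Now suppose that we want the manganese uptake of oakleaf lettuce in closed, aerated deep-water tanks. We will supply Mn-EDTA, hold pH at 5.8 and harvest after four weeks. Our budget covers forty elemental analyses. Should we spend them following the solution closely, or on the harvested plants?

Dissolved manganese is our fading band, and uptake is the explanation we would like to give it. Any other removal would be booked as nutrition, making the lettuce look better supplied than it is. Such removal does occur, by an unconfirmed route. Depending on the system, none to over half of the depleted manganese is missing from the crop, and large gaps arise even with this chelate and pH, while other elements balance.

Choose the plants. Dry and weigh roots, mature leaves and young leaves separately, multiply each mass by its measured concentration, and add. Never assume that the roots make up a deficit. Anyone who has only solution data should write "uptake was at most this much", and resist applying a standard discount.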